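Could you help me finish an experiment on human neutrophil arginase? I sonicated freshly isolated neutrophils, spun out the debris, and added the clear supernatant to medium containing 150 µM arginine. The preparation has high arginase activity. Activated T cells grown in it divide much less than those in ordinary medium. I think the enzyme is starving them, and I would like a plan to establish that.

The usual approach is to connect high arginase activity with suppression, and its flaw is that enzyme capacity can point the wrong way when living neutrophils have conditioned the medium. They release a small stimulatory factor within minutes, so harvests from the first day can enhance division, with suppression taking over only after two or three days.

Your material, however, came from cells sonicated straight after isolation, and sonicates do not show that enhancement. Your interpretation is the reasonable one, and you can proceed with a standard inhibition and rescue experiment.

1. Prepare a dilution series of the extract in your usual medium, including the dose that suppressed. Keep the amount of sonication buffer equal in all wells.
2. Set up each dose alone, with 1 mM nor-NOHA from the outset, and with arginine raised to 1,000 µM. These additions test the enzyme and its substrate separately.
3. Include extract-free wells with plain medium, inhibitor alone and extra arginine alone. Add arginine-free medium as a starvation reference and resting T cells as background.
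4. Activate the T cells for 48 hours, then pulse with labeled thymidine for 16 hours. Divide counts by those of the same donor's activated cells in plain medium.
5. Measure arginine in parallel wells at the beginning and end, stopping the enzyme promptly in each sample. Remember that dividing T cells also use arginine. Check viability to exclude simple toxicity.
6. Repeat with independent donors.

If increasing the extract lowers both arginine and proliferation, and both treatments restore division toward control, attribute the suppression to arginase. A concentrated extract may consume the supplement too, so check the remaining arginine before interpreting an incomplete rescue.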